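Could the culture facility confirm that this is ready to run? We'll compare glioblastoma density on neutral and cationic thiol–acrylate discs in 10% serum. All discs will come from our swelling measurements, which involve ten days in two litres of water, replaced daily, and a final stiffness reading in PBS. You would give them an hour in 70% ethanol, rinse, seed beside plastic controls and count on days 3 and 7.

When cured materials get only a short wash before an assay, we consider what they might carry into it, since leftovers can penalize some compositions more than others. In freshly cast gels of this type, residues probably suppress colonization while high charge disguises the effect, making charge seem necessary.

That problem belongs to gels that haven't been extracted after curing. Yours will have spent ten days in repeatedly renewed water, which amounts to the dialysis used to correct it, and their stiffness will be measured afterward.

Go ahead as written. After the ethanol, we'll do our usual three sterile PBS washes and hour in medium at 37°C, then seed everything together.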